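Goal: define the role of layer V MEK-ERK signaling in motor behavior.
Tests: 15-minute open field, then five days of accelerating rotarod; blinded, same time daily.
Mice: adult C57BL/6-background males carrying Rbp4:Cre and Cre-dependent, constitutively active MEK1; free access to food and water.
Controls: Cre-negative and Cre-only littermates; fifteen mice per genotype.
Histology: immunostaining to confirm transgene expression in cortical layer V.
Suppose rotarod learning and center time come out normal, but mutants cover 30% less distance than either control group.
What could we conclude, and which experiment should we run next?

Active MEK1 will appear wherever Cre has acted and the transgene's promoter is functional. Cre-only littermates account for the driver insertion and Cre toxicity, while Cre-negative littermates provide the unrecombined comparison. Blinding, fixed testing times and fifteen mice per genotype make a procedural explanation for the 30% difference unlikely.

The route from Cre to layer V is less exclusive. Rbp4:Cre also labels cells elsewhere in the brain, notably in the dentate gyrus, and the native Rbp4 gene is strongly expressed in liver and fat. A transgenic driver need not reproduce that peripheral pattern, but even transient developmental activity would switch MEK1 on permanently in all descendant cells. Staining layer V confirms arrival at the intended site without showing where else the kinase is active. Neither control helps, because neither expresses it in those other tissues.

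Outside the brain, persistent MEK activity could cause tissue overgrowth or disturb metabolism. A mouse that is heavier, metabolically altered or mildly unwell may walk less voluntarily yet perform normally during a few minutes of forced running. Normal rotarod learning therefore argues against gross incoordination, and normal center time against a marked anxiety-like change, but neither places the cause in cortex. Free feeding rules out imposed restriction, though not altered energy balance.

The supportable conclusion is that MEK1 activation in the Rbp4:Cre lineage reduces open-field locomotion while sparing rotarod learning. An origin outside layer V remains a risk, and detailed circuit work would be premature until it is addressed.

The next experiment should restrict activation anatomically, by injecting a Cre-dependent active MEK1 virus or a reporter-only control into the sensorimotor cortex of neonatal Rbp4:Cre mice and repeating the open field in adulthood. If distance falls again, layer V activation is sufficient and circuit studies are warranted. If it does not despite good expression, prenatal or wider cortical effects remain possible, but attention should turn first to mapping recombination and pathology in the original mutants' other brain regions and peripheral organs.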